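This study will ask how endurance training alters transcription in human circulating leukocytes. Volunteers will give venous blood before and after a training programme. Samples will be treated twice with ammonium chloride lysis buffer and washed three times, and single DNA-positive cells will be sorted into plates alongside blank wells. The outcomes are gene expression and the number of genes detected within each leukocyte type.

Both outcomes will be modelled on visit and globin tier, with a random effect for donor. Tier is needed because anucleate red cells can share a sorted drop with a leukocyte and divert its reads without causing a quality failure. We will allow for a large minority of wells being affected, although the human rate is uncertain and will be measured.

Each well's score will be the mean of log(normalised counts per million + 1) over HBA1, HBA2 and HBB. We will also report the globin fraction of counts.

Histograms of the score and each gene will guide interpretation. Coordinated, separate peaks will suggest co-sorting, whereas uniform signal shared with blanks will suggest ambient RNA. Valleys will define categorical tiers, which will not be interpreted as red-cell counts. If valleys are absent, the continuous score will replace tier.

Identifiable leukocytes with sufficient non-globin depth will remain eligible regardless of score. We will tabulate tiers by donor, plate and visit, examine whether clusters follow them, and repeat the primary comparisons in globin-free wells.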